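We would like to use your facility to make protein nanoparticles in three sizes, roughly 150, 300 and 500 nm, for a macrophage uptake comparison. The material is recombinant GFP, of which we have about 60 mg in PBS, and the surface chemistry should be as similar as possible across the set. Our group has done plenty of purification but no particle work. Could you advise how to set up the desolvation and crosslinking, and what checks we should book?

I'd use one GFP lot and one ethanol desolvation recipe, varying pH and salt to set the size while keeping the crosslinking identical. These are starting conditions to pilot:

1. Exchange the PBS for 2 mM HEPES and concentrate to 10 mg/mL. Allow 15 mg for screening and 15 mg per size.
2. Screen 1 mg portions at pH 7, 8 and 9 with 0, 10 and 25 mM NaCl, adding four volumes of ethanol over five minutes with stirring. Lower pH and more salt usually give larger particles.
3. Crosslink with about 25 µg glutaraldehyde per mg protein for two hours in the dark, increasing this if particles dissolve in PBS. Quench with 50 mM glycine and wash three times.
4. Make three independent batches per size, aseptically, since sterile filtration would remove the particles.

Another option is to crosslink the whole set with DTSSP. Having more present during ethanol addition can enlarge particles, probably by bridging, so omit it at that stage for the smallest and titrate it for the others. Then pellet, resuspend in amine-free buffer and fix all with 5 mM DTSSP for an hour at 4 °C. GFP may respond differently, so check size, surface charge and that unfixed particles survive resuspension.

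Book DLS in buffer and culture medium (aiming for PDI below 0.2), zeta potential in one common buffer (within about 5 mV across sizes), and electron microscopy. Also book endotoxin testing, starting with your stock, because macrophages respond to traces.

Measure fluorescence per mg early and normalise uptake to it, as processing can dim GFP. If ethanol destroys the signal, try acetone or label with a pH-insensitive far-red dye. If sizes overlap, separate them by differential centrifugation. Dose by equal mass, remembering that this gives roughly 37 times more particles at 150 nm than at 500 nm.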